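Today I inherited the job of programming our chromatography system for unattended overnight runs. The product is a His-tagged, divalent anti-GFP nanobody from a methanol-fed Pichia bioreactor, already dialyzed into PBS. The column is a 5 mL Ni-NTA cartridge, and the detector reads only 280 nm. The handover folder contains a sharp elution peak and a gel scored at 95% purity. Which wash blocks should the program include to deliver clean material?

The standard program would use imidazole and perhaps high salt, but neither dislodges the yellow pigment that can bind proteins secreted by methanol-induced Pichia. It would elute inside that sharp peak, and neither my detector nor the gel would distinguish it.

I need a line for lauryldimethylamine N-oxide (LDAO), as Triton X-100 will not do the job. With everything in 20 mM Tris, 150 mM NaCl, pH 8.0, I will program 100 mL of 20 mM imidazole, then the crucial 100 mL of 1% LDAO (20 column volumes), then 150 mL of buffer alone (30 column volumes). Elution follows at 300 mM imidazole.

I expect little protein loss, though experience extends to only a few nanobodies. Before committing, I will make small runs with and without LDAO, compare GFP binding, and look for product in the wash by SDS-PAGE. I will also scan both eluates offline at equal concentration, blanked with elution buffer. Any broad 400 nm band should vanish, leaving 350–500 nm at baseline. If neither eluate absorbs there, the extra blocks can go.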